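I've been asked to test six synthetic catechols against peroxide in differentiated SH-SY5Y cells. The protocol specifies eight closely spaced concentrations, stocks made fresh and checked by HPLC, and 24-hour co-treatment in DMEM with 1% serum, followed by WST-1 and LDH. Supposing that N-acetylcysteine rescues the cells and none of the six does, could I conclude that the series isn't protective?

Anyone would first suspect oxidised stocks, but fresh, checked solutions dispose of that. I'm more struck that, however many concentrations I try, the candidates and the control all meet just one set of surroundings. Different substances have different operating ranges, and a default flatters those it happens to fit. I remember that RNA-making enzymes from bacterial viruses get screened in the mildly alkaline buffer devised for the familiar T7 enzyme. T7 does well, while enzymes that peak in mild acid look poor.

My default is the medium, and N-acetylcysteine is my T7. Its success would show that these cells can be rescued, yet I might still abandon a useful series. Carnosic acid can give no viability rescue in this DMEM and strong protection in Neurobasal, without pretreatment, whereas N-acetylcysteine protects in both. That's one compound and an unknown cause, so I can't assume my catechols will follow it.

All I could report is that I detected no protection in this medium at this injury level. Before dropping them or blaming timing, I'd retest on cells switched the previous day to serum-free Neurobasal-A with 0.4% antioxidant-free B27. I'd retitrate peroxide, recheck compound toxicity and include 5 µM carnosic acid, trusting the new negatives only if that reference protects.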